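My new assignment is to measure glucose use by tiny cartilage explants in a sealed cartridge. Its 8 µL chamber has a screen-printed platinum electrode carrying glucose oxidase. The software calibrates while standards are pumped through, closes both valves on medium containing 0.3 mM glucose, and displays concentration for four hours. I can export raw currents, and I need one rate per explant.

What does that display mean once the valves shut? The electrode really measures hydrogen peroxide from the enzyme, and now the peroxide cannot wash out. If it accumulates, the software will report too much glucose and make the cartilage seem sluggish.

I cannot predict the severity, so I want a gel-coated electrode without enzyme in the chamber, plus explant-free cartridges, for the full four hours. A negligible signal from the first and accurate readings from the second would let me trust the display.

Failing that, I will treat peroxide as its own species, produced from glucose and cleared with constant kP. Trapping a peroxide standard between the valves gives me kP. Sealing should make the evaporation factor V/V0 equal to one, so I can fit background-subtracted current directly to a·exp(−kP·t) + c·exp(−kt).

Glucose depletion is given by k. I subtract the sensor's contribution, approximately slope/(Faraday's constant × volume) for a thin film with half its peroxide collected. Multiplying the remainder by the starting glucose amount gives initial uptake.

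This presumes a mixed chamber and first-order kinetics, and is barely tested, so I will check recovered medium chemically.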